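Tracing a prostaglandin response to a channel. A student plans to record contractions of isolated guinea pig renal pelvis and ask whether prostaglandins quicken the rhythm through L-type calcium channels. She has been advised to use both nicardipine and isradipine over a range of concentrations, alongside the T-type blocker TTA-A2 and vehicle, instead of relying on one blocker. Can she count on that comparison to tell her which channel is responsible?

Contraction records reflect everything a drug does to the tissue, so one blocker can mislead. In mouse renal pelvis, 1 µM isradipine abolishes detectable Ca²⁺ waves, whose frequency and propagation largely withstand 1 µM nicardipine. Guinea pig tissue could differ. The comparison will expose such a disagreement, but cannot identify the channel.

She should test each treatment in separate prostaglandin-stimulated preparations, from 1 nM to 10 µM, against their own baselines. Submicromolar suppression by both dihydropyridines supports L-type dependence of the quickened rhythm. If they disagree, she should report the response drug by drug and assign no channel.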